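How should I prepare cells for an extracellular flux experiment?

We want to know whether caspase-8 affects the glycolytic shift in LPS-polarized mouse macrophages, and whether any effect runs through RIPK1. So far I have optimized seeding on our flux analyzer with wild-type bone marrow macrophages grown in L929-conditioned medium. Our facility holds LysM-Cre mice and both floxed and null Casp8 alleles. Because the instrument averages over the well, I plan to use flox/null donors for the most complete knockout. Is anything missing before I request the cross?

Change the request to Casp8 flox/flox LysM-Cre, and grow that marrow in 100 ng/mL recombinant M-CSF. This combination can give deleted macrophages without any block on necroptosis, whereas flox/null marrow in L929 medium may give you none.

A null allele normally helps because Cre has only one copy to remove. But early myeloid progenitors need caspase-8, so a single excision may kill them and leave the dish to cells that escaped deletion. You would then be measuring the metabolism of cells that still have the protein. Two floxed copies may postpone complete loss until it is tolerated. L929 medium adds variable M-CSF and undefined ingredients.

1. Keep the null allele out of the cross, and use Cre-negative flox/flox littermates as controls.
2. Grow marrow in DMEM with 10% fetal calf serum, 2 mM glutamine, 1 mM pyruvate, antibiotics and the full M-CSF dose, which is about five times the usual amount.
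3. On day 6, seed the flux plates at your optimized density, with spare wells for validation.
4. Confirm deletion in these differentiated cells by PCR and immunoblot. Compare yield and macrophage markers with controls.
5. On day 7, add 10 ng/mL LPS and assay separate plates at 3, 6 and 12 hours. For the RIPK1 question, give parallel wells 30 µM necrostatin-1 along with the LPS.
6. Measure LDH release and normalize flux to viable cells, since deficient cultures die more even at rest.

Avoid using necrostatin-1 or Ripk3 deletion throughout. Each suppresses much of the cytokine phenotype and disrupts the pathway you are asking about.

Results differ between labs, and neither the timing explanation nor the high dose has been tested directly, so pilot the whole combination. Lower M-CSF only after comparing both yield and deletion. If either stays poor at the full dose, consider a Ripk3- or Mlkl-deficient background with matched controls, accepting that the phenotype may change.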